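Potassium iodide is meant to show what developing petals do without hydrogen peroxide. Days of dosing also increase their superoxide signal, by an unknown route, so a change in cell shape could belong to either oxidant.

Catalase is meant to reveal how much of honey's antibacterial power comes from peroxide. It also softens the action of methylglyoxal, another ingredient, which can exaggerate peroxide's share. The common pattern is one treatment making two changes.

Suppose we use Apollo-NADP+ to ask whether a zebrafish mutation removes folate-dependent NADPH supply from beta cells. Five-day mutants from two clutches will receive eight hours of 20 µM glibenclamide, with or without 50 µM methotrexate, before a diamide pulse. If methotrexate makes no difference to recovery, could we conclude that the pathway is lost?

Again, one reagent's effect is being equated with one pathway.

| Reagent | Intended change | Additional change |
|---|---|---|
| Iodide | Less peroxide | More superoxide |
| Catalase | Less peroxide | Weaker methylglyoxal action |
| Prolonged methotrexate | Less folate cycling | Possibly less NADP+ synthesis |

If NAD kinase cannot expand the pool, no surplus NADP+ remains to expose the block. Even normal fish show no deficit after co-treatment, so the mutation would be blamed without evidence.

Stress mutants and wild-type siblings for eight hours, adding methotrexate or vehicle only for the last. Compare anisotropy plateaus after ten minutes of washout, since half-time misses the effect. Methotrexate should lower the wild-type plateau, and only then does its failure in mutants support loss of the pathway.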